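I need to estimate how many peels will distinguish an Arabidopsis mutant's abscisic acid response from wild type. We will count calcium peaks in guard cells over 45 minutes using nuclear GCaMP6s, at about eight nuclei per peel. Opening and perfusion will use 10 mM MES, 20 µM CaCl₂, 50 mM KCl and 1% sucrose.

The calculation assumes that the solution carrying the hormone contributes nothing. When a carrier produces the outcome itself, differences get squeezed. Control T cells can clear tumour remnants in mice, possibly through sheer local numbers, leaving engineered cells little room to do better. Likewise, buffer-driven peaks in both genotypes could make a defective mutant look normal.

With NLS-R-GECO1, 20 µM CaCl₂ produces nuclear fluctuations even in 50 mM KCl. My sensor differs, so I will first compare full-length vehicle recordings with and without calcium. If omission quiets the nuclei and wild type still responds to hormone, I will open stomata in full buffer, drop the CaCl₂ for baseline and stimulus, and calculate replicates from the variation between peels recorded that way.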